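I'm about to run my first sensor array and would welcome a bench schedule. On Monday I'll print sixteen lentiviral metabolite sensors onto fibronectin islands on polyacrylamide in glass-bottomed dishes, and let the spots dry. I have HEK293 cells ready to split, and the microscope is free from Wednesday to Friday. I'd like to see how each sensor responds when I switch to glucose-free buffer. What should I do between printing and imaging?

On Monday, add the cells at 40% confluence directly to the freshly printed dishes. Let them attach for 30 minutes at room temperature, then carry them to 37 °C and 5% CO₂ in the same medium.

Above all, don't rinse the print beforehand or wash out the floating cells afterwards. Both feel like good housekeeping, but both increase the mixing of constructs between islands, which would blur one sensor's response with another's. One possibility is that the flow sweeps vector along, and the later wash might move cells too.

On Tuesday, leave the dishes alone. Book the microscope for Wednesday or Thursday, when the established cells will tolerate your buffer switch. By Friday they will have formed mounds that detach easily.

You may still find a few cells expressing the adjacent sensor. Cut out unusually bright areas, and those whose time course differs from the rest of the island, before you average.

Make unrinsed seeding your standard, and add a rinse only if it gives less mixing than unrinsed dishes printed alongside.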